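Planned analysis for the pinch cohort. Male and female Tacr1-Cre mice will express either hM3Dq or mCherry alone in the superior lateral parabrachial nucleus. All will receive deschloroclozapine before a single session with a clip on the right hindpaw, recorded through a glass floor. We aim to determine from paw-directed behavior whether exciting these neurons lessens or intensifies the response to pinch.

The conventional first analysis would compare licking bouts while the clip is attached. We will not rely on it, because exciting and silencing this population both reduce that number. Excitation also brings close to twice as much shaking and minutes of continued licking, which the count misses.

Our primary outcomes will therefore be seconds of shaking during the pinch and seconds of licking after removal. Recordings will cover a baseline after dosing, a 60-second pinch (maximum 70), and a fixed recovery window, provisionally five minutes, that must outlast control recovery. No animal will have prior clip experience. Scorers masked to virus will enter shaking time, licking time, bouts, escape attempts and freezing for each window. Bouts and licking time will both be reported.

Fewer bouts with an increase in either primary outcome will be classed as a heightened response and will prompt testing with 10% mustard oil and an open field. This scoring cannot separate greater pain from altered defensive strategy. We will reserve the term analgesia for a fall in both licking and shaking, with preserved movement and no substitute behavior.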